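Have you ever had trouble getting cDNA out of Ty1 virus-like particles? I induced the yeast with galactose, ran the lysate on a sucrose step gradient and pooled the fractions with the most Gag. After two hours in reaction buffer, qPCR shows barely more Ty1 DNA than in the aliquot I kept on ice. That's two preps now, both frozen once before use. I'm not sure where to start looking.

My first suspect is high background hiding new synthesis. Ty1 particles already contain cDNA made in the cell, and contaminating genomic DNA carries about 30 Ty1 copies per genome in common lab strains.

Look at the ice sample's Cq. If it is early, treat the particles with DNase, remove it before the reaction, and use marker-specific primers if your element is tagged. Labeled dNTP incorporation bypasses that background entirely.

If the Cq is late, suspect inactive particles. Assay fresh gradient fractions for RT with poly(rA)/oligo(dT) and pool by activity, since abundant Gag doesn't guarantee active enzyme. Compare fresh and frozen aliquots, with about 10 to 15 mM magnesium. Also induce at 20 to 22 °C and check for processed p45 Gag, because warmer growth impairs maturation.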